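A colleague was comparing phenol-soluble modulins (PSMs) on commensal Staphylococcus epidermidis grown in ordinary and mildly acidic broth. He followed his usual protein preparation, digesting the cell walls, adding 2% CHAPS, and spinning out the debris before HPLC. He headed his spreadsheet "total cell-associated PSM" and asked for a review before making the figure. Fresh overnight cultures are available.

The heading claims more than this preparation can deliver, and the measurement should be repeated on unbroken cells. In S. aureus, lysostaphin treatment before CHAPS lowers PSM recovery relative to a simple CHAPS wash, even as it frees more protein. Peptide may bind released proteins or lipids and be spun away. That mechanism is unproven, and the evidence does not extend to this species, but his lysate cannot be assumed to contain everything.

For the repeat, he should pellet 5 ml of each culture and assay the medium separately. He should vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride and spin for 5 minutes at about 20,000g. The supernatant is dried, extracted with 1 ml of 40% acetonitrile, and centrifuged. Of this, 800 µl is dried, dissolved in 300 µl of water, and clarified.

He should inject 100 µl onto a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm with the range set on the wash. A starting program holds 50% acetonitrile for about 32 minutes and rises to 90% over 18 minutes. N-formylated standards for his species will let him check separation and calibrate each peak. Dividing mass by 1.33 ml, the culture equivalent injected, gives extractable surface PSM per milliliter.

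Two controls complete the job. On SDS-PAGE at equal cell equivalents, the wash should have fewer bands than a lysate. He should also process intact and lysed portions of one pellet, each with and without a known spike added before centrifugation. The increase divided by the amount added gives recovery, and re-extracting the debris with guanidine may locate missing peptide.

His existing values should be relabeled "PSM recovered from cleared lysate". Subtracting the new values from them will not reveal intracellular content.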